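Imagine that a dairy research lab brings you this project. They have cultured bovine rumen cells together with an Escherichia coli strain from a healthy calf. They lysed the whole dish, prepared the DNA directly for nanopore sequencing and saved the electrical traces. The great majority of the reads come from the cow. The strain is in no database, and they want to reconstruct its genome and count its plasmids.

Most of you would throw out whatever aligns to cow and assemble what survives. But what do you know about a survivor? Only that the aligner could not place it. Cattle repeats survive too, and noisy reads probably do. Together they may outnumber the bacterial reads. An assembler can roll a tandem repeat into a circle, and you have discovered a plasmid that never existed.

Fortunately, this bacterium labels its own DNA. Its Dam enzyme makes 6-methyladenine at a site occurring about every 256 bases, and cows have no Dam. The pore detects that label reliably even without a bacterial reference. The cytosine label from Dcm is less dependable, because basecalling errors disturb it.

So first, basecall the traces with the 6-methyladenine model for your flow cell. Hold on to the MM and ML tags, since converting to FASTQ usually loses them. Second, map to the fullest cattle genome, with mitochondria, and put the mapped reads aside as negative controls. Third, find the Dam sites along each remaining read. Fourth, call a site methylated above probability 0.8 and unmethylated below 0.2, and calculate the methylated share of those confident calls. Fifth, draw score histograms for both groups and cut in the dip beneath the methylated peak, letting almost no cow reads through. Three called sites, at least half methylated, is a reasonable first guess. Sixth, divide retained bases by expected genome size to get depth, thin the reads now if you must, and assemble.

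Then question your answer. Is the graph simple? Is the dam gene there? Is every plasmid methylated and unlike cattle repeats? Could a tiny one be among the discards? Look there, and confirm by PCR.

Remember that amplification erases the label, Dam-negative strains never have it, and two Dam-positive species share it. Support is also narrow and rests on older pores, so test the benefit by assembling the entire unmapped set, and a random portion as large as your selection.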